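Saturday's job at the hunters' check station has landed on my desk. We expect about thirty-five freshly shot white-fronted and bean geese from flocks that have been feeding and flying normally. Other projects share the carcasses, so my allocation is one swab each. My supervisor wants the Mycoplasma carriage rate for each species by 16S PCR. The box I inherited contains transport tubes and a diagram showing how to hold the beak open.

That diagram assumes the organisms live in the airways, as they do in chickens. I associate cloacal mycoplasmas with diseased farm ganders, but healthy wild geese carry them too. I might find only a few percent positive by mouth where cloacal samples would reveal a majority. So I will go 1–2 cm into each vent and turn the swab against the mucosa. Those expectations have a narrow basis and may shift with population or season. I will ask for spare throat swabs from several carcasses and tally the birds positive at only one site.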